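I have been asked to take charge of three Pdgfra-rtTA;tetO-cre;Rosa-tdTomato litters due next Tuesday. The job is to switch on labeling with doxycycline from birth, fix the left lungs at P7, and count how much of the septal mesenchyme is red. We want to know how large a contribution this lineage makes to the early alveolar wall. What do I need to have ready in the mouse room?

I need syringes as well as medicated food. Hands-on experience with these lungs is that feeding only the mother labels far fewer cells, possibly because too little drug reaches the milk or her levels rise slowly. That would make my lineage look too small. On the day of birth, I'll weigh every pup and inject doxycycline once, intraperitoneally, at 100 mg/kg, which is 10 µL per gram of a 10 mg/mL saline solution. The dams will start 625 mg/kg doxycycline chow that same day and stay on it until P7.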